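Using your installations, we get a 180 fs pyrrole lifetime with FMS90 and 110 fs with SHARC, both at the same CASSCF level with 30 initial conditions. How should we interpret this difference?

The difference may be no more than sampling noise. For roughly exponential decay, 30 independent initial conditions give an uncertainty of about 18%, so your lifetimes are around 180 ± 33 and 110 ± 20 fs. They are under two combined standard errors apart, which is suggestive but inconclusive.

First, fit both population curves with the same function and time window, including any initial delay. Bootstrap the difference over initial conditions, keeping spawned children with their parents and resampling in pairs if the starting points were shared. Compare FMS90 populations with the fraction of SHARC trajectories on each active state, and treat crashed runs consistently.

If the difference survives, compare energies at a few identical geometries, including one with a stretched N-H bond. The same CASSCF label can hide different orbitals or state averaging, and pyrrole's πσ* state is very sensitive to diffuse functions. Check that the sampling and initial states match too.

Then test the dynamics settings. Missed spawns can slow FMS90 decay, so rerun five to ten cases with half the spawning threshold and time step. Keep OMax at about 0.4 to 0.6, since very high values can reject children as too unlike their parents, and very low ones as redundant. In SHARC, check decoherence (0.1 hartree is usual for the energy-based correction) and velocity rescaling.

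About 100 initial conditions each would bring the errors to 10%. A gap persisting after all this reflects the methods' different approximations, and doesn't by itself show which is right.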